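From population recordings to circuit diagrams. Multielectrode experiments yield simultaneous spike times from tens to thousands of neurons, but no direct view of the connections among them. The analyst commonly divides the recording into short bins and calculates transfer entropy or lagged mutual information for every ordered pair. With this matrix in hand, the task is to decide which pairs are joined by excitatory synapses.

A diagram drawn straight from the largest scores may contain many edges where no synapse exists. Both measures rise when a spike predicts silence, and such anticorrelated pairs, mostly unconnected, can be plentiful even among excitatory cells.

Split the tail before interpreting it. For each pair, count the four combinations of source state and next-bin target state, with 1 denoting firing. Keep the pair only if n11·n00 exceeds n10·n01, and report what fraction of the tail fails. When many fail, this can yield several times as many connections at the same precision, a larger gain than that from correcting background coordination. Failure does not demonstrate inhibition.

The sign depends on the lag, however, and a real synapse can fail at the wrong one. Where spike timing is precise and delays differ, scan lags with bins of about 1 ms before discarding anything, and read the sign at each cross-correlation peak. The filter's support comes from simulations, and its combination with scanning is untested, so check both on simulated networks resembling your recording.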